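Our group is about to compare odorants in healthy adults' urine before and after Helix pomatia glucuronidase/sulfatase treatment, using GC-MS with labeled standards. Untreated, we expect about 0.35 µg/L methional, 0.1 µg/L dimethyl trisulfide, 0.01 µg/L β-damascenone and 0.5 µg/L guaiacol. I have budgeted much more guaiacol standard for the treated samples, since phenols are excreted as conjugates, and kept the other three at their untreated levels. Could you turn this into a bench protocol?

What stands out is that only guaiacol gets extra standard. Your other three compounds lack an obvious conjugation site, but they can still rise ten- to thirtyfold with this treatment and would probably exceed your calibration.

1. Make two standard mixtures. For untreated urine, the spike is concentration × 50 mL. For treated urine, it is untreated concentration × 10 mL × the planning factor below.

| Odorant | Approximate factor | Untreated spike | Treated spike |
|---|---|---|---|
| Methional | 11 | 17.5 ng | 39 ng |
| Dimethyl trisulfide | 16 | 5 ng | 16 ng |
| β-Damascenone | 30 | 0.5 ng | 3 ng |
| Guaiacol | 600 | 25 ng | 3 µg |

2. Process 50 mL of fresh urine directly. Separately, incubate 10 mL with 10 mL acetate buffer and 0.2 mL enzyme (at least 100,000 units/mL) at pH 5 and 37 °C for 15 hours.

3. Spike the digests after incubation, since earlier addition may change results for reactive compounds. Stir each spiked sample with dichloromethane for 30 minutes, then perform solvent-assisted flavor evaporation.

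4. Calibrate from 1:5 to 5:1 analyte to standard. Run several individual urines first and tune the spikes toward 1:1. The factors are weakly established, especially for damascenone, and donors can differ by nearly a hundredfold for some odorants, so reserve urine for repeats.

5. Inspect treated chromatograms afresh for coelution, because new peaks can hide trace analytes.

6. Investigate surprising increases with three incubations: urine without enzyme, enzyme in buffered water, and urine with enzyme plus azide to suppress bacteria.

7. Normalize to creatinine. Describe the gains in methional, trisulfide and damascenone as released or formed by treatment, because their precursors have not been identified.

Determine new factors if you change the enzyme, incubation, diet or donor population.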